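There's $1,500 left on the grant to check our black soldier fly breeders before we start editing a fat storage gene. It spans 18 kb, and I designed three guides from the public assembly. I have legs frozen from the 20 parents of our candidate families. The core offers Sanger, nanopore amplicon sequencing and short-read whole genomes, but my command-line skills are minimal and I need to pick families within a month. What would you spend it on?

I would spend most of it on Sanger sequencing of the guide sites, since black soldier flies are highly polymorphic and may differ from the assembly.

Amplify 400 to 600 bp around each guide, with primers in exons where possible, and test two legs first. Reading all 20 parents both ways takes 120 reactions, roughly $600 to $950, leaving money for PCR and repeats. Align the traces in Benchling and choose families where both parents match the guide and PAM without double peaks. If a site varies widely, redesign that guide.

Repeated PCR failure from good DNA may mean a primer mismatch or deletion. Carriers can read as wild type, so confirm two copies of each site in your chosen parents by qPCR against a single-copy autosomal gene.

If heterozygous indels scramble the traces, send those products for nanopore sequencing with analysis included, asking for both alleles. Nanopore is also the better first choice if all three guides fit within a few kilobases. Whole genomes would strain your budget and deadline.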